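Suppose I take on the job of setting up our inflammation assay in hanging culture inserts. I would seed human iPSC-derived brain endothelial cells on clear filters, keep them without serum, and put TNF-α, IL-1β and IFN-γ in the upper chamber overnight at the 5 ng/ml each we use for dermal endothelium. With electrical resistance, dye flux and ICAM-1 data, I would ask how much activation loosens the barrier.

Tens of pg/ml of these three cytokines together can injure iPSC-derived brain endothelium. For one line grown serum-free on static nanomembrane chips, some leak accompanies activation at 10 pg/ml each, most barriers fail at 25, and cells go missing at 50 to 100. Inserts may behave differently, so I have to check. At the dermal dose, falling resistance might just mean exposed filter.

I'll dose upper chambers with 0, 1, 10, 25, 50, 100 and 5,000 pg/ml each, using our medium and overnight schedule. Before the electrodes go in, I'll inspect coverage by phase contrast and record every insert too damaged to measure.

An hour of lucifer yellow will reveal leak in layers that look complete. I'll obtain the cell layer's permeability, Pe, through 1/Pe = 1/Ps − 1/Pm, taking Ps from the seeded insert and Pm from a coated, empty one. Both Pe and ICAM-1 get compared with that experiment's untreated inserts.

As my question concerns barrier breakdown, I'll provisionally choose 25 pg/ml each and lower it if cells are lost.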